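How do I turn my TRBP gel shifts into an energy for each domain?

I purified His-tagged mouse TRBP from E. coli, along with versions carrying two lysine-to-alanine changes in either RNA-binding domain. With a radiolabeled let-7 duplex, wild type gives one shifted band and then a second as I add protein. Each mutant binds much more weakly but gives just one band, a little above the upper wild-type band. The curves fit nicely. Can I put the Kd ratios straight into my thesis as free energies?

First find out what those mutant bands contain. A few alanines barely change protein mass, so a band above both wild-type complexes should make you suspect multimers. Disabling one TRBP domain can enlarge the complex even as binding weakens. Domains left without RNA may stick to one another, although that mechanism is unproven. Neither a single band nor a good fit establishes 1:1 binding.

1. Titrate all variants side by side, from subnanomolar to micromolar protein, against trace RNA. Include low and high wild-type concentrations to mark both of its complexes.

2. Most importantly, size the complexes by gel filtration at three or more protein concentrations spanning each binding transition, since gel mobility also reflects charge and shape. Immunoblot the fractions to locate TRBP. A stationary peak suggests a defined complex, whereas rising mass suggests multimerization.

3. Run the duplex alone, because it can elute like a heavier protein. Run protein alone to see whether assembly needs RNA. Treat the stoichiometries as approximate, and use light scattering if they remain unclear.

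4. Add increasing unlabeled duplex to preformed complexes. Conversion to a faster complex suggests that extra protein is moving onto the new RNA. Direct release of free probe fits either a 1:1 complex or a stable oligomer.

5. Use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] as a domain's contribution only where stoichiometries match. Elsewhere, tabulate apparent Kd values with sizes. Multimers could tighten apparent binding through avidity or weaken it by sequestering protein, so you cannot assume the direction of the error. Cross-check with isolated domains or deletions that you have verified are monomeric.

Check each variant in your own conditions, since the tag, preparation and buffer may affect assembly. Don't extend the answer to relatives, either. In PACT, equivalent mutations can weaken binding without changing complex size.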